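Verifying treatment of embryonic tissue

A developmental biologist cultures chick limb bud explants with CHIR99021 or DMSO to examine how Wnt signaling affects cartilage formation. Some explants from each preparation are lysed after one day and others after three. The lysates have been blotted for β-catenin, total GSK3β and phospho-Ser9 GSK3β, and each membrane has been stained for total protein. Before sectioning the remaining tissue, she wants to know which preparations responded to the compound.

CHIR99021 competes with ATP, so one might expect it to silence GSK3β while leaving its abundance alone. However, the protein itself can decline, as it does in SH-SY5Y cells after 24 hours at 10 µM. Demanding equal GSK3β in treated and control lanes can therefore eliminate preparations that responded properly. Proceed as follows.

First, assess loading from the total-protein stain or GAPDH. Total GSK3β must never serve this purpose.

Second, calculate a separate value for each of the three targets, using vehicle explants of the same age:

Fold change = (treated band / treated loading signal) ÷ (vehicle band / vehicle loading signal).

Third, accept preparations with increased β-catenin and comparable loading. Active GSK3 marks β-catenin for destruction, so accumulation indicates inhibition. State in the protocol that reduced GSK3β is acceptable.

Fourth, record phospho-Ser9 but leave it out of the decision, because the compound acts without this modification. Always present a phospho/total ratio with both components. Halving the total doubles the ratio even when the amount of phosphorylated protein is unchanged.

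Fifth, derive limits from several independent pilot preparations at the intended dose and times, preferably confirmed by AXIN2 induction. There is no universal β-catenin threshold, so place yours beyond the variation among vehicle replicates. Verify that it accepts the confirmed preparations and rejects comparisons of vehicle with vehicle.

When reading the membrane, treat fainter GSK3β with stronger β-catenin and even loading as consistent with drug action. Fading of every band suggests a loading, transfer or degradation problem.

Neither the mechanism nor the usual size of the decline is established, and in embryonic tissue GSK3β can later regain or exceed control levels. Examine each harvest time separately, and count a decrease as supporting evidence only where your pilots reproduce it. Do not presume that it occurs with short exposures or other inhibitors.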